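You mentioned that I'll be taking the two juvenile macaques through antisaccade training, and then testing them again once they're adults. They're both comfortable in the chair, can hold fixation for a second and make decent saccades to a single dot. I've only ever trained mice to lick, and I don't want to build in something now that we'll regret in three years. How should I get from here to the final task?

Work backwards from the adult experiment: fix the final task now, and make every training aid temporary. One regret would be a change in task or training that looks like development. Another would be teaching them to wait for the stimulus. Percent correct mixes reflexive glances, rule lapses and response timing, and separating them takes fast responses, because the stimulus pulls hardest about 100 ms after onset.

Expect a few months, moving on after about three sessions at 80% in the early stages.

1. Establish prosaccades to every final location, for example 10 degrees left and right, with 500 to 1000 ms of randomised fixation. Make fixation offset the go signal. Include any other locations you'll want for recordings now.
2. Introduce the rule cue, such as fixation colour and shape, so that pro and anti trials look different from the start.
3. On anti trials, show a dim stimulus with a bright helper target opposite, and reward a direct saccade to the helper.
4. Bring the stimulus up to full brightness, then fade the helper away. Mix in trials without it early, because they can simply learn to pick the dimmer dot. If they stall, delay the helper instead and pay extra for beating it.
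5. Alternate pro and anti blocks, shrinking from about 50 trials to random interleaving.
6. Interleave overlap, zero-gap and 100 to 200 ms gap trials, allowing and keeping guesses after fixation offset. Collect several thousand trials per animal and age without helpers.

Never reward a glance at the stimulus followed by a correction, as that habit is hard to remove. Use a brief timeout for errors, and step back a stage if they stop working. Watch each side separately, and repeat failed trials to break a bias only during training.

For the final task, use stable performance as your criterion, because demanding 90% could train away the immaturity you want to measure. Plot accuracy against stimulus-to-saccade time, comparing ages on the early dip, recovery to 75% and plateau (lapses). Error timing varies between tasks and labs, so pilot your gaps and deadline to check that you sample both dip and plateau.

Save the raw traces, code, luminances, viewing distance and full training history, and use the same stability criterion after the adult refresher. Age and practice will still be confounded, so let's settle now what they'll do in between, and whether we can train adults from scratch for comparison.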